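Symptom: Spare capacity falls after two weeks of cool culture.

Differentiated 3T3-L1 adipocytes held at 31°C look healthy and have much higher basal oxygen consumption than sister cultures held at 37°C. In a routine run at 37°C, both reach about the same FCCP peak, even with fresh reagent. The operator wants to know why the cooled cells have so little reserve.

Suspect the assay temperature first. Warming cool-adapted adipocytes to 37°C can erase their lead in maximal respiration while leaving their roughly 2.5-fold basal elevation intact, which makes reserve look depleted.

Repeat the assay with both cultures at 31°C and both at 37°C. Subtract the rotenone/antimycin background, normalize to DNA, and compare FCCP peaks within each temperature. A lead that appears only at 31°C points to added capacity that the routine run concealed. Until you have that measurement, do not report unchanged capacity or an adaptive loss of reserve.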